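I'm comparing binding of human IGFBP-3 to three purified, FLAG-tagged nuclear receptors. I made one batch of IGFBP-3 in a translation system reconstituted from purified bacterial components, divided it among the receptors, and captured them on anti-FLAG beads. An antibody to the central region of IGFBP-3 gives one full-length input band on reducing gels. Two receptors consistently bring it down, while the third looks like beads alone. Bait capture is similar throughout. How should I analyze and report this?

You can score these blots with the antibody you have. Probes against separate epitopes become important when a protein exists in differently modified pools, because a partner may bind a form that one antibody misses. That would deserve attention with glycosylated IGFBP-3 from serum. Your translation system has no glycosylation machinery, and all three receptors received the same full-length product. Once denatured, it should be equally recognizable whichever receptor captured it.

Use exposures within the linear range, and measure the same area in each lane. Subtract the beads-only signal from each IGFBP-3 band, then divide by the FLAG signal for the recovered receptor. Do this separately for each independent binding experiment and plot the individual values. A short dilution series of the input will show how little IGFBP-3 you could have detected.

Report that two receptors associate with IGFBP-3 and that the third shows no detectable association at the concentrations tested. State how the protein was made, since the conclusion applies to this unmodified form.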